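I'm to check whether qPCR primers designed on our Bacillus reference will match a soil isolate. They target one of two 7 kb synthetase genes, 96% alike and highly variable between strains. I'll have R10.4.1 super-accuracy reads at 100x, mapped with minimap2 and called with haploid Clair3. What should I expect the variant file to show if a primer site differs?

Nanopore's error rate is the familiar objection, but this chemistry and depth give excellent SNP calls.

What bothers me is that each read has two plausible homes and may fit neither well. Whenever things are sorted by resemblance to templates they have drifted from, some land in the wrong pile and dilute its evidence. Here, reads from the sister gene could supply the reference base at a changed primer site. Clair3, forced to choose one allele, may print nothing, and exchanged reads can leave coverage normal. I could get an empty result either way, and order a mismatched primer.

So in a long, variant-dense repeat, I can't take no calls and normal depth as a match. I'll compare base counts in both genes with single-copy noise and rerun with Medaka, though evidence for its advantage is thin. Then I'll build each gene's consensus from reads reaching well into unique flanks, confirm that any mixtures clear, and check the primers against that.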